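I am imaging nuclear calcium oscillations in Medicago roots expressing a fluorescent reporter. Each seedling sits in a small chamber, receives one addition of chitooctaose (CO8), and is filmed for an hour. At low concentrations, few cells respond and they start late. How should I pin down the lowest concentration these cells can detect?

Slow the breakdown of CO8 before trusting any threshold. Root chitinases can remove roughly half within 10 minutes, so a quiet cell may simply have lost its stimulus.

Bathe the roots in the chitinase inhibitor acetazolamide at 1 mM for 30 minutes, then apply each CO8 dose with 1 mM acetazolamide still present. Expect oscillations to begin sooner and at lower doses. Image a parallel series without inhibitor, matching solvent and pH, and include inhibitor alone. Report both thresholds, treating even the protected one as apparent because some cleavage continues.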